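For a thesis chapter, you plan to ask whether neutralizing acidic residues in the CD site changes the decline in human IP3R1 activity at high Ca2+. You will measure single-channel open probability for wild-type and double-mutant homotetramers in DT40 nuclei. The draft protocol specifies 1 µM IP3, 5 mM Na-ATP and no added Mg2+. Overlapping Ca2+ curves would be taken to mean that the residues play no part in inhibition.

**1. What would a quick conclusion from overlapping curves get wrong?**

It could dismiss a site that does contribute to inhibition. In this preparation, 5 mM Na-ATP can make a CD-site mutant turn off normally, even though the same mutant is more active than wild type above 10 µM Ca2+ at 100 µM ATP. Repeating the experiment with 10 µM IP3 would give false reassurance, because the double mutant's defect is concealed there too.

**2. How should the protocol be rewritten?**

The essential change is to make 100 µM Na-ATP the principal condition, still with 1 µM IP3 and no added Mg2+. Keep the 5 mM series as its companion.

Prepare separate Ca2+ buffers for the two series. Include Ca2+ binding by ATP when calculating free Ca2+, and verify each solution by measurement.

Next, choose concentrations that trace the wild-type curve up, over its maximum and down again. Expect the maximum below 1 µM Ca2+ at high ATP and near 1–10 µM at low ATP, with little loss of height. A series ending at 10 µM would miss the informative region, so continue well beyond it. Record both genotypes in every solution.

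**3. How should the results be read and written up?**

Set mutant against wild type at the same ATP concentration, since ATP itself moves the curve. First check that activation and peak are similar. If so, greater mutant open probability where wild type falls indicates weakened inhibition.

Separation at 100 µM alone demonstrates masking. It cannot distinguish between possible explanations, such as saturated ATP regulation or the salt added with Na-ATP. If the curves overlap at both levels, write "no defect detected under these conditions," because both could miss one. Show both series in the chapter, and lead with the 100 µM comparison.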